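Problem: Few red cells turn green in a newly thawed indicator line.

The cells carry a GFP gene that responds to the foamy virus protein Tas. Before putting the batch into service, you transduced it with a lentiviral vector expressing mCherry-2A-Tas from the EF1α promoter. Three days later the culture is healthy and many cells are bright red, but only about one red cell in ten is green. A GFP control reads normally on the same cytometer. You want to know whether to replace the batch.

Here a constitutive promoter makes mCherry and Tas from one reading frame, so red cells already have Tas and most should be green. Overlap near a tenth can be normal during foamy virus infection when the marker has its own promoter, because silent or defective genomes can then glow without supplying Tas. That explanation does not apply to your vector. Treat this as a failed indicator check. Thaw an earlier passage, transduce both batches side by side, and replace the current one if the earlier cells respond. If neither responds, verify the vector.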